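After certain drugs, specks of Ral protein gather right beside mitochondria. Software that scores overlapping pixels can miss their arrival, since it requires the protein both to come to the organelle and to sit on top of it.

In young adult worms carrying the human gene variant APOE4, a tally of lost neurons likewise misses damage. Egg-laying failure instead tracks bent axons, which arise for unknown reasons. Each measure insists on more than the biology has to deliver.

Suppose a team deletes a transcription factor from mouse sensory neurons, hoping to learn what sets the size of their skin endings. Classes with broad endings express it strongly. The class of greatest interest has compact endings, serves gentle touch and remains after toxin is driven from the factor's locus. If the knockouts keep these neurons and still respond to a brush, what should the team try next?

Moving to another gene would be premature. Death by toxin, like pixel overlap, is an extra condition for being detected, and weakly expressing cells may not meet it. Counting neurons, as in the worm, then overlooks altered shape. Together these could bury a real regulator.

Toxin survivors can need the very gene they seem to lack. In the retina, removing the graded factor Brn3b makes even the lowest-expressing melanopsin cells smaller and loosens daily activity rhythms. Whether skin neurons behave similarly needs testing.

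The team should label the compact class from the skin and measure its transcript by fluorescent in situ hybridization, using knockout tissue to check specificity. If it is present, they should trace endings at matched skin sites, predicting even smaller ones, and replace the brush with graded forces that could reveal duller touch.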